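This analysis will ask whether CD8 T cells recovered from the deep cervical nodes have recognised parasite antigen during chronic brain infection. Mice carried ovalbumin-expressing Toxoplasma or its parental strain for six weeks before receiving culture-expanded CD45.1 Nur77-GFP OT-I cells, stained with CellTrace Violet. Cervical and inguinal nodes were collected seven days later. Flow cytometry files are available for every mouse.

The deciding endpoint will be dye dilution relative to parental infection. For each sample, we will calculate the percentage of CD45.1 donors as dim as unlabelled host CD8 cells. Within each node type, we will subtract the parental mean from the ovalbumin mean, requiring a positive difference across experiments.

GFP will be secondary, because in expanded cells at day seven it can match between groups while dilution differs severalfold. Evidence for this is narrow, so we will check whether GFP separates our groups. Inguinal nodes can be equally positive and will not serve as negative controls.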